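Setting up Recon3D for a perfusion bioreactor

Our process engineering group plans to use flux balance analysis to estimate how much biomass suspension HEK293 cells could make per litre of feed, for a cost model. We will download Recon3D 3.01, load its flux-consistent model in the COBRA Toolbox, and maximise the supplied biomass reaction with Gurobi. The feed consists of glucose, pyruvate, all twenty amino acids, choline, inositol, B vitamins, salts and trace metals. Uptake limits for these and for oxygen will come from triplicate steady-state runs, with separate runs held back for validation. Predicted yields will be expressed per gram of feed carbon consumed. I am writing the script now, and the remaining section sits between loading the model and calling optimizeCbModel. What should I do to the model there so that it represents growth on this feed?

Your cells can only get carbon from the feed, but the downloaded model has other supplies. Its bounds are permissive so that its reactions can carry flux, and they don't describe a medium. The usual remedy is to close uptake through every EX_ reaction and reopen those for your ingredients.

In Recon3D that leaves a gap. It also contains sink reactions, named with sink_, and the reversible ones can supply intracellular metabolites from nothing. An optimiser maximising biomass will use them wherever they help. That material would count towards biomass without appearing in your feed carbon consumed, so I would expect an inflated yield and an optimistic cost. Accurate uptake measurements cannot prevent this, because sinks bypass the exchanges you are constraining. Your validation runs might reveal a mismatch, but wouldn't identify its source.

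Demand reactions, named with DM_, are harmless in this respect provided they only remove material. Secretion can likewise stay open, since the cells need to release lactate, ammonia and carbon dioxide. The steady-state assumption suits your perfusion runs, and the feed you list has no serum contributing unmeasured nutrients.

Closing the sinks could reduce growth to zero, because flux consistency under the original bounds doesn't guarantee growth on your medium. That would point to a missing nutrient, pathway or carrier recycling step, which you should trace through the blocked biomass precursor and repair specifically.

With no lipid in the feed, where will the model get its membrane fatty acids? It can synthesise them, but in version 3.01 they never reach the placeholders Rtotal, Rtotal2 and Rtotal3 from which phospholipids are built. This defect was found in computational experiments, has had only limited testing, and can't be inferred from the biochemistry. A triglyceride sink normally covers for it, and once that closes, a temporary demand for phosphatidylcholine will show that it is blocked, along with growth.

Your script therefore needs three new reversible cytosolic reactions. The first pools one molecule each of palmitoyl-CoA, stearoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four of Rtotal-CoA, assuming equal shares. The other two link Rtotal-CoA to Rtotal2-CoA and to Rtotal3-CoA. Then shut the sinks and demands, leave secretion open, and restrict uptake to water, protons and your measured feed and oxygen rates.

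Verify that the patch creates no carbon or ATP when all uptake is off, and that your feed can supply all four donors, choosing the octadecadienoyl isomer carefully since humans cannot make linoleate. After that, maximise biomass_reaction and calculate your yield.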